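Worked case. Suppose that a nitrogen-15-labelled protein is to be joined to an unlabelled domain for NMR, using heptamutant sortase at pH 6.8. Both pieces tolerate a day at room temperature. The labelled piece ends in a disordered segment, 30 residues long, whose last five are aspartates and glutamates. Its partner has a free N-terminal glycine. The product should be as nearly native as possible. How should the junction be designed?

Crowding by the folded core can be set aside, since 30 disordered residues separate it from the joining point. The wish for a minimal junction, though, invites placing a recognition site hard against whatever the protein ends in. Exposure only lets an enzyme approach. How quickly it then works can depend on the flanking sequence.

In this case the flank is strongly acidic. Direct fusion risks leaving much of the expensive labelled material unjoined, because an acidic cluster immediately before the sortase motif can retard ligation even in a flexible segment. The reason is uncertain, but may involve poorer docking of the motif's leucine.

Insert one glycine between the cluster and the motif, and retain the usual glycine after the motif. With 50 µM substrate, 10 µM enzyme and 10 mM triglycine, expect this design to exceed 90% conversion within four hours at room temperature. A ten-residue glycine-serine spacer finishes within 30 minutes, but adds foreign sequence for speed that these stable pieces do not need.

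A protein partner at modest excess may react more slowly or less fully. Run a pilot with the real domain at its intended concentration, record intact masses every 30 minutes for four hours, and stop the preparative reaction at the time when product levels off.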